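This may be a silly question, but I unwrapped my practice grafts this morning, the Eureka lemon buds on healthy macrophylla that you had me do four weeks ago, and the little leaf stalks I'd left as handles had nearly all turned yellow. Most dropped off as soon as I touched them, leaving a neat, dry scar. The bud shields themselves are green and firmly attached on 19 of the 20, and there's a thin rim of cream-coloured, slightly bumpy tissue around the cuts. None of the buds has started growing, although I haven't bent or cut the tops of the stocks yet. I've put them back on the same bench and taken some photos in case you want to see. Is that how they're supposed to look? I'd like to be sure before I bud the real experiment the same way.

Yes, that's exactly how they should look, and 19 out of 20 is an excellent take. A stalk that yellows and drops cleanly shows that the shield is alive, since on a dead one it usually shrivels and clings. The cream rim is callus healing the union, and the buds are dormant because the tops of the stocks are still suppressing them.

You can force the practice plants now:

- Bend each top over and tie it below the bud, leaving the bud on the outside near the highest point. Cutting the top a few centimetres above the bud also works and saves space, though bending usually gives stronger growth.
- Expect the buds to move in about two to three weeks in a warm house.
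- Rub off macrophylla suckers weekly, and stake the lemon shoots at 10 to 15 cm, as they snap out easily.
- Remove the bent tops once the first lemon flush has hardened.

There's no need to send the photos. Go ahead and bud the real experiment the same way, with the stocks well watered and growing so that the bark slips.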